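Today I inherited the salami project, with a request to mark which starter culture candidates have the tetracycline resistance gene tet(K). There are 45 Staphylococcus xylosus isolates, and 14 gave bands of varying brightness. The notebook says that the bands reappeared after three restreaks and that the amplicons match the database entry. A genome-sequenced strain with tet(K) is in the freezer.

I can't mark anyone yet, because a trace of tet(K) DNA could persist through those restreaks and sequence just as cleanly. Carriage means roughly one copy per genome or more.

I'll run qPCR for tet(K) and tuf, subtracting each isolate's Cq from the sequenced strain's to get ΔCq. If dilution curves show doubling each cycle, relative abundance is 2^(ΔCq_tetK − ΔCq_tuf). Carriers should land near 1, allowing for plasmid copy number. Around a thousandth or less, I'll write "trace". That boundary is unvalidated, so unclear isolates get genome sequencing, with the raw reads searched too.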